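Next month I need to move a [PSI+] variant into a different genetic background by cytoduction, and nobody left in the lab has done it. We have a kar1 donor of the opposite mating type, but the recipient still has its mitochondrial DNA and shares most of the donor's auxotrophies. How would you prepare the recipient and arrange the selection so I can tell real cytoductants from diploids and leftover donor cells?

I would make the recipient cycloheximide resistant and rho0, then select on glycerol plus cycloheximide. The donor is drug sensitive, diploids are sensitive because cyh2 resistance is recessive, and unmated recipients cannot respire. Only cells with the recipient nucleus and donor cytoplasm should grow, whatever their auxotrophies.

Start now, as preparation takes two to three weeks. Plate about 10^8 recipient cells on each of several YPD plates containing 10 µg/ml cycloheximide and restreak resistant colonies. Passage three times on YPD with 3 to 5 mM guanidine hydrochloride to clear resident prions, including [PIN+]. Then grow to saturation twice from small inocula in the dark with about 25 µg/ml ethidium bromide, and streak for single colonies. Keep an isolate that never grows on glycerol and lacks mitochondrial DNA by DAPI staining. Check that the donor grows on glycerol and is cycloheximide sensitive.

Mix fresh cells on YPD with the donor in severalfold excess, incubate at 30°C for 6 to 8 hours or overnight, and streak onto YP glycerol with 3 µg/ml cycloheximide. Plate each parent alone too, and allow four to six days. If little grows, give the mixture a few generations without drug so that sensitive ribosomes dilute out.

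Purify about a dozen colonies and test their mating type. True cytoductants mate like the recipient, rare resistant diploids do not mate, and resistant donors mate as the opposite type. Confirm with MAT PCR and any marker that differs. Score [PSI+] by colour and guanidine curability if the recipient carries ade1-14 or ade2-1, or otherwise by semi-denaturing agarose gel. Judge colour only in respiring cells, because petites develop pigment poorly, and freeze several isolates.

If you plan cycloheximide chases in this strain, use recessive can1 resistance instead, selecting on synthetic glycerol medium without arginine and with 60 µg/ml canavanine. That requires a CAN1 donor and a recipient that makes its own arginine.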